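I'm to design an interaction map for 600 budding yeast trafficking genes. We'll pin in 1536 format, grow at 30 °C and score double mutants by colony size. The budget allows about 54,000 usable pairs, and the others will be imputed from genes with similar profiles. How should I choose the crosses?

That's 30% of the possible pairs, so I'll be judging resemblance between records that are mostly blank. Two records can be compared only where both have entries. If entries fall at random, that overlap goes as the square of coverage, and with little overlap, chance matches can pass for real ones.

Here the records are gene profiles. Scattering would give two genes about 600 × 0.3² = 54 shared partners, whereas the same money could buy nearly 100 partners common to everyone. With scattering, I'd probably borrow more scores from the wrong neighbors and blur real interactions.

When half or more of a map goes unmeasured, crossing a random reference panel against every gene can impute better than scattering. Results differ among labs, so I'll first mask a comparable dense map repeatedly to 30% under both designs.

If the panel holds up, I'll draw 95 genes at random and cross each with every other gene, fellow members included. That takes 95 × 505 + 95 × 94/2 = 52,440 pairs, leaving about 1,500 for random validation pairs outside the panel. I'll rank neighbors by Euclidean distance, adjusted for the number of shared partners, and fit a linear regression on their scores. Then I'll correlate predictions with the validation scores, which stay out of all distances and features.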